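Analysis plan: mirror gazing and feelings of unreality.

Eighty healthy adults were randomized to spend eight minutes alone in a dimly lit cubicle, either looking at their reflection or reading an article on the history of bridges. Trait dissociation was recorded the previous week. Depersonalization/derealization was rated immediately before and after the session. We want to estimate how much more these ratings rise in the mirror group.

We will use the usual mixed model, with condition, time, trait dissociation and their interactions, plus a random intercept for each participant. With trait scores centered, the condition × time term estimates the extra rise at average trait levels.

Such comparisons can understate an induction when controls passively watch a video alone in dim light, which can itself produce detachment. Our controls read factual material under matched conditions, so that concern does not apply. We will report the estimate, its confidence interval and each group's change as planned.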